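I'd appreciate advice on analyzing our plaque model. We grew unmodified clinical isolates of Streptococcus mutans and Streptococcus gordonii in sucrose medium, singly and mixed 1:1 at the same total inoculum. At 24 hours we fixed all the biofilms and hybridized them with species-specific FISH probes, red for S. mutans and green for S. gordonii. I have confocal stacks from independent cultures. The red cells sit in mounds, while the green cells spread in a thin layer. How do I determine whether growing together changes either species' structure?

Images like yours arise in two stages. The cells build the biofilm, and then probes bind ribosomal RNA in the fixed cells to show which species is where.

Color becomes a concern for architecture when bacteria carry reporter constructs while growing. An mCherry construct can make one isolate aggregate and leave another unchanged, so such work calls for making each isolate in both colors and imaging them separately before mixing. Your isolates were unmodified and received their colors after fixation. The probes cannot have caused the mounds to grow, and you need no additional strains or exchange of colors.

Go ahead with the standard analysis. Segment each channel using a consistent procedure, and calculate each species' height, coverage and volume per area. Measure overlap in three dimensions, and look at side views to see whether the green layer continues beneath the mounds. Average the fields within each independent culture, then compare each species in the mixture with its identically processed single-species biofilm, remembering that it started with half as many cells. You can read consistent differences as effects of the culture condition.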